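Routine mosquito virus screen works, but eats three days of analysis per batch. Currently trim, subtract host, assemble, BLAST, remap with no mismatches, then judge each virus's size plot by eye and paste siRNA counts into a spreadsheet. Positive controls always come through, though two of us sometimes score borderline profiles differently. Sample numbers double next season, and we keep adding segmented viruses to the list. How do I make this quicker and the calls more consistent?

Put your existing steps into a Snakemake or Nextflow workflow and replace the visual call with a scored rule. Have it produce the count table and plots, so that you review only borderline cases.

For speed, map host-subtracted reads to a curated virus panel first and assemble only what remains. Search those contigs with DIAMOND against viral proteins, confirming candidates against the full database. Allow one mismatch when remapping, or use a sample consensus, since perfect matching undercounts divergent strains. VirusDetect is a reasonable alternative if nobody wants to maintain a pipeline.

Score each virus on read count, distinct positions, 21 nt fraction and strand balance across 18 to 35 nt. As starting values, try 100 reads, 20 positions, at least half the 18 to 23 nt reads at 21 nt, and at least 10% on each strand. Score 24 to 30 nt reads separately so that piRNAs cannot mask an siRNA peak. Tune these on past batches and controls, then fix positive, review and negative bands, sending well-covered viruses without a peak to review.

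Keep a reference table linking each segment to its virus, so that additions need no code changes. Call per virus but display each segment, which exposes missing segments and possible endogenous viral elements.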